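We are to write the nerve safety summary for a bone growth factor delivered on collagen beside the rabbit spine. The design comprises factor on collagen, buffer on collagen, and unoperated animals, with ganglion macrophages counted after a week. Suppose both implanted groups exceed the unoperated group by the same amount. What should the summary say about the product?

Most writers would subtract the buffer group and call whatever cancels surgical. But consider how each count arises:

Unoperated = baseline.

Buffer = baseline + surgery + implant.

Treated = baseline + surgery + implant + factor.

Surgery and implant always appear together, so no subtraction separates them. Nor can we assume the implant term is zero in rabbits, since buffer-soaked collagen recruits extra ganglion macrophages in rats, I suspect to resorb it. Isolating that term requires rabbits given surgery alone. Lacking them, write: "Macrophages rose with surgery and implant combined, and the factor added no detectable increase."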